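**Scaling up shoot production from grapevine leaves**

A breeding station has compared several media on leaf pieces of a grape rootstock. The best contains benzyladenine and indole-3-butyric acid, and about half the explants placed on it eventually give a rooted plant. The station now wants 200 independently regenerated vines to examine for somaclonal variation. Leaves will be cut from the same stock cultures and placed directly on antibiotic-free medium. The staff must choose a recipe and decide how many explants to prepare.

A pilot predicts production when both treat the tissue alike. That condition can fail in Agrobacterium transformation, where shoots must arise from infected cells under selection. A recipe chosen on healthy leaves may then yield only transgenic callus. The remedy is to compare auxin types at closely spaced doses on inoculated, selected explants, maintaining each treatment until shoots form.

The station's leaves will meet neither bacteria nor a selective agent. Its pilot therefore measured the very process it intends to use, and the winning recipe should be adopted unchanged.

To size the work, divide the number of plants required by the fraction of explants that yield a rooted plant. Here, 200 divided by 0.5 gives 400 explants, and preparing about 500 leaves a margin for contamination and losses during acclimatization. Match the leaf age, lighting and transfer schedule to the pilot, and spread the cutting over several days. Label shoots by their source explant and keep one from each, so that every vine represents a separate regeneration event.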